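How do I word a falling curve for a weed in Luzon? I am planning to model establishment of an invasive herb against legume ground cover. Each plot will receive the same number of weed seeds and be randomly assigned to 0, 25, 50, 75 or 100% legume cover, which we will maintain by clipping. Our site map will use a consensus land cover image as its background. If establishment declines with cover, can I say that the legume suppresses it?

Yes, fit establishment against assigned cover and read the curve directly. The difficulty with falling curves arises when consensus land cover scores are predictors, since low scores can mean either little cover or disagreement among maps. Your consensus image only illustrates the site. The cover values in your model are treatments that you set and randomise, with equal seed input in every plot. Use a binomial mixed model with a plot effect, and if establishment clearly declines, report that greater legume cover reduces establishment of the weed in your trial.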